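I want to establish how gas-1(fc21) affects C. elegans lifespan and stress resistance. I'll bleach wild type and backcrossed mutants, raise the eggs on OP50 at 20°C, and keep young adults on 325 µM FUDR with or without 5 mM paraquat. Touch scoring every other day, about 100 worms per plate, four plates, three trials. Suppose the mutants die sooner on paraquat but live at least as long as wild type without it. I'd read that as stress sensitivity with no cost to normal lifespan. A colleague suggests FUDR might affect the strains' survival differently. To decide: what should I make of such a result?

Let's start with why FUDR is accepted in lifespan assays. The method was worked out on essentially wild-type worms, whose adult somatic cells no longer divide. Blocking thymidylate synthesis stops progeny, and we assume the adult ages much as before. That relies on its survival being fairly indifferent to disturbed nucleotide pools, the resulting stress responses and the suppression of reproduction.

Does gas-1(fc21) have that indifference? We have a defective complex I subunit, so energy supply is limited and stress signalling is already altered. Mitochondrial DNA still replicates in adults, and the germline is a major metabolic expense. FUDR therefore acts just where our strains differ, and relieving reproductive demand or inducing protective responses could help the mutant much more than wild type. At 325 µM, we are also well above the roughly 25 to 50 µM that usually blocks progeny.

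How large would the effect have to be? Without FUDR, gas-1 is characteristically short-lived at 20°C, so we need roughly several days to a week of selective extension. That is within what FUDR can do in sensitive backgrounds, and the disappearance of the expected deficit itself points that way. Since every plate contains the drug, none of our comparisons can expose it.

So our colleague is probably right: the likeliest reading is that FUDR is masking a shortened lifespan, and we cannot claim that the mutation has no cost. The paraquat result fits a complex I defect and will probably hold, although so far we have shown it only with FUDR present. We should run both strains with and without FUDR side by side, transferring all groups daily during egg laying and censoring bagged worms, and include paraquat arms without FUDR. We would test for a genotype by FUDR interaction, expecting the untreated mutants to die earlier than wild type.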